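When does measuring something become doing something to it? To measure how fast cells digest their own components, we block digestion with bafilomycin. But that drug also turns up a signal that initiates the process, probably through reactive oxygen, so our resting cells are no longer resting.

Or take beacons that light up an engineered RNA in live cells. Load enough and some cell lines accumulate more of that RNA and its protein, probably because the message survives longer. Both reagents lift the baseline that we hoped to observe.

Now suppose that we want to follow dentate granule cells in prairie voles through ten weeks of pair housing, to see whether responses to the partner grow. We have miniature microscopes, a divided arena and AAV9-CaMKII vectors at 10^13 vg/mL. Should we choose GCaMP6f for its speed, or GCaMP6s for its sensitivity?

Our reagent is the indicator, and our baseline is the firing of the cells that contain it. If it makes them more excitable, we could mistake that for growing attachment.

In mice, it can. Strong granule cell expression of GCaMP6s or jGCaMP8s can lead to generalized seizures, typically at six to eight weeks, whereas GCaMP6f almost never does. For voles this is only a suspicion, but it outweighs a few missed events. So choose GCaMP6f, and test dilutions for all ten weeks in implanted voles. Weekly EEG, compared with GFP controls, should show whether your lowest usable dose is free of seizures.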